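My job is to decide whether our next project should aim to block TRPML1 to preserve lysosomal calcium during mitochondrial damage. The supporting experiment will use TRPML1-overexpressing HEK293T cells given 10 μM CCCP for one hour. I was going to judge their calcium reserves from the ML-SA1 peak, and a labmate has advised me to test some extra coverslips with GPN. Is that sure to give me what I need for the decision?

Without those coverslips, I'd see a larger ML-SA1 peak and conclude that the reserves were doing well. I'd miss that the same treatment reduces the GPN response. The larger peak probably comes from oxidative sensitization of the channel, and it can't be taken as a fuller store.

Will the advice catch that mistake? Yes. In these cells, at this dose and duration, the responses go in opposite directions, and measuring both shows it.

Will it tell me that blocking TRPML1 preserves calcium? No. GPN is only a rough proxy, and the pair has never been set against a direct measurement of the store. Active channels may be letting calcium escape, but CCCP might also lower the GPN signal through ATP loss, with no role for TRPML1. A blocker project makes sense only if the loss runs through the channel.

So this is my order of work.

1. I'll prepare vehicle and CCCP sister coverslips, reserving each for a single probe so that one release can't diminish the next.
2. I'll image Fura-2 in Ca²⁺-free solution containing 1 mM EGTA.
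3. I'll confirm that GPN and a submaximal dose of ML-SA1 give clear, unsaturated signals in vehicle cells.
4. I'll run at least three experiments and report each probe's change from vehicle.
5. I'll measure Ca²⁺ inside the lysosomes to see whether it actually falls, allowing for any pH effect on the sensor.
6. I'll repeat that luminal measurement with TRPML1 activity blocked or removed, to see whether the fall requires it.

The first four steps describe the responses, and the last two answer the project question. I'll recommend the blocker project only if luminal calcium drops and that drop depends on TRPML1 activity.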